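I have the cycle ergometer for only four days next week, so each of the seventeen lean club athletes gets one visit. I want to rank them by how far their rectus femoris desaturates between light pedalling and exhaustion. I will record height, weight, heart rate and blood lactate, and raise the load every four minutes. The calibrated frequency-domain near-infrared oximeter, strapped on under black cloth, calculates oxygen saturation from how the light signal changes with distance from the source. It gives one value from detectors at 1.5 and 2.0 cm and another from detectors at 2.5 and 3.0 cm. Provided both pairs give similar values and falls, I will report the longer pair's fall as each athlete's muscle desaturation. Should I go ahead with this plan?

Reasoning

A ranking requires differences between athletes to come from their muscles, so what else could change the reading? The black cloth traps heat as well as excluding light, which increases skin blood flow. But skin is thin and affects neighbouring detectors almost equally, so it largely cancels from a slope across distance. The strap could compress vessels, though ordinary snug fastening should matter little beside the pressures of contraction.

What does the light cross next? Subcutaneous fat, which even in lean athletes can range from a few millimetres to around a centimetre over the rectus femoris. Sampling depth is at most about half the detector distance, giving roughly 0.9 cm for the short pair and 1.4 cm for the long pair. Fat can therefore occupy much of either volume. It uses little oxygen and barely desaturates, so it shrinks the apparent fall. If two muscles both fall thirty points, but supply eighty and fifty percent of the signal, I would read about twenty-four and fifteen. That could easily reorder the athletes.

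Wouldn't agreement between the pairs exclude this? It is tempting to think so, since the longer pair looks deeper. But fat absorbs weakly and also carries light sideways to all four detectors, altering both slopes. The sampled volumes overlap heavily, and both calculations treat layered tissue as uniform. The two falls could thus be reduced by similar amounts within one athlete, while that reduction differs greatly between athletes. Calibration cannot remove this, and height and weight say little about fat at one spot.

I would run the sessions, but I would not accept agreement as proof of muscle desaturation, because I think there is a substantial risk of partly ranking thigh fat. Measure its thickness under the probe at each athlete's visit, using ultrasound or skinfold callipers. Then plot the longer pair's fall against thickness and, if they are related, rank only among athletes of similar thickness, reporting the raw falls as tissue desaturation.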